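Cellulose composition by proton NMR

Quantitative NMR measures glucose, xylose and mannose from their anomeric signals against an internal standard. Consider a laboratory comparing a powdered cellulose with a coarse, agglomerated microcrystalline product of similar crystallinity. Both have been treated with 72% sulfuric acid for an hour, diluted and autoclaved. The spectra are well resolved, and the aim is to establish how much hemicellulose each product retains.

Such spectra arise solely from material that the acid has brought into solution. Certain agglomerated celluloses are still partly solid after a one-hour swell and autoclaving, probably because dense packing slows penetration. Their glucose integrals are therefore too small, and hemicellulose seems disproportionately abundant. Neither spectral quality nor crystallinity reveals the error.

The remedy lies in preparation. The coarse product is ball-milled and dried, and triplicates of about 5 mg are swollen in 50 µL of 72% (w/w) acid for four hours at room temperature. Each receives 1.45 mL of water and is autoclaved with recovery standards for one hour at 121 °C, then centrifuged and inspected for sediment.

Integrals are converted to masses, divided by fractional standard recovery, and multiplied by 0.90 for hexoses or 0.88 for pentoses. Their sum should approach the starting dry mass, and any shortfall is reported.

Four hours is only a sparsely tested starting point. A parallel one-hour preparation shows whether glucose increases while xylose and mannose persist, as expected. Declining xylose indicates degradation.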